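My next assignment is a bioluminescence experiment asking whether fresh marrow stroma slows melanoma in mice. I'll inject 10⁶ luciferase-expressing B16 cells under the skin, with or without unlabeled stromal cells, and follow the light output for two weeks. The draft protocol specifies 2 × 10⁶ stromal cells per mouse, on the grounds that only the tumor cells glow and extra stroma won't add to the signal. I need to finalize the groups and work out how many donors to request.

The draft has two stromal cells for every tumor cell, and that is the ratio at which subcutaneous B16 grows about as it would alone. Fresh stroma reduces growth at one per ten, and the reduction is already slight by one to one. It's true that the stroma won't glow, but the dose affects the growth I'm trying to measure. A camera can't recover suppression that isn't occurring. With the draft as written, I could get overlapping curves and wrongly report that the cells do nothing.

So my main treatment will be 10⁵ stromal cells with 10⁶ tumor cells. I'll leave the melanoma number alone in every group. It isn't settled whether the effect depends on the proportion of stroma or its absolute count, and cutting the stroma lowers both.

I shouldn't take the dose pattern on trust, because other labs' results don't all agree. I'll retain the draft's 2 × 10⁶ dose as a second arm and have tumor-only mice as the third. That gives me a check in our own reporter line.

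For the cells, I'll flush donor marrow, deplete the CD45-positive population and inject the rest fresh. They need no further sorting or expansion. Both stromal arms will come from one pool, so I need enough donors for 2.1 × 10⁶ cells per pair of low-dose and high-dose recipients, plus handling losses.

I'll image all groups on the same days, with the same interval after luciferin. At about two weeks I'll also excise and weigh the tumors. I expect suppression to be incomplete, so a persistent signal won't mean failure. If the low-dose tumors weigh less than both the high-dose and control tumors, the pattern holds here. If the high dose turns out to suppress growth, I'm free to keep it.

I'm rewriting the protocol today with three arms and one per ten as the lead dose.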